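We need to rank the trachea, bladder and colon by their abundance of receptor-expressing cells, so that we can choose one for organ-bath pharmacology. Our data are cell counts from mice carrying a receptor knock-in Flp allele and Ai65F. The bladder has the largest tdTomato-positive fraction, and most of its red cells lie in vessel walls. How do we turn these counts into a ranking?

The bladder's lead rests on vessels, which Ai65F can label without Flp in all three organs. Treat that lead as probable background.

To see why, consider one cell type in one organ. Let p be the fraction expressing the receptor, s the chance that an expressing cell is red, and b the chance that any other cell is red. The observed fraction is then R = ps + (1 − p)b.

Even when p is zero, R equals b. Counting more mice only measures that background more precisely. So first image each organ in reporter-only mice, matching copy number, staining and exposure, and withhold shared labeling from the ranking. This also tests the vascular pattern locally, which matters because its documentation is thin.

When b is zero, R equals ps, so poor capture can still reverse the order. Use in situ hybridization on red and dark cells to find sensitivity, s = double positives / all transcript-positive cells, and predictive value, V = double positives / all red cells.

Since RV and ps both equal the double-positive fraction, p = RV/s. Weight these estimates by cell-type abundance and rank the organs, including vessels only where transcript supports them.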